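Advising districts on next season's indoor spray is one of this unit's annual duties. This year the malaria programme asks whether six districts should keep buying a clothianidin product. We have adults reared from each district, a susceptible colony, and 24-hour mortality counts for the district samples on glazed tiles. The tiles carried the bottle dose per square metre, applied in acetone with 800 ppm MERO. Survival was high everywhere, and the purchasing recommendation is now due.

1. Withhold any advice to switch products. Area conversion roughly works for plain-acetone insecticides, but those needing MERO can be some 10–200 times weaker on tiles, so even susceptible populations could survive this coating.
2. Put the susceptible colony on identical tiles. Its survival would point to the assay, and topical dosing can help confirm poor delivery.
3. Choose the MERO level before changing the insecticide, since it can shift clothianidin's tile potency by tens of times. Try 2000 ppm, with adjuvant-only controls for tolerance.
4. Recalibrate on the colony, because extra MERO alone will probably leave most mosquitoes alive. Cover 500 to about 0.006 mg/m² in fivefold steps, with one hour of drying, 30 minutes of contact and scoring at 24 hours.
5. Fill in the transition and confirm near-complete kill across separate coating batches, as performance varies.
6. Retest the districts under identical conditions at twice the LC99.9, the concentration killing 99.9% of the colony. Include susceptible controls to reveal failed coatings.
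7. Base the purchase on parallel standard bottle assays, because tile evidence is sparse and this dose is unvalidated.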